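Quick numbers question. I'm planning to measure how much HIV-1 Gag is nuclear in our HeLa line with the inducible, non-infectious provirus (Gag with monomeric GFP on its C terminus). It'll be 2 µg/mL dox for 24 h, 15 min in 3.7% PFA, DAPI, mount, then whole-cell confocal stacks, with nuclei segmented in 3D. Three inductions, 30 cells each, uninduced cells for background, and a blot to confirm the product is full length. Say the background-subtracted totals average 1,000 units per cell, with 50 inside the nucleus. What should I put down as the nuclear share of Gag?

The share is the nuclear signal divided by the whole-cell signal. Your stacks cover the entire cell and you have subtracted the uninduced background, so that is 50 out of 1,000, with no correction needed for compartment volume.

Since you are measuring GFP, it is reasonable to ask whether the tag could be putting Gag in the nucleus. It would have to supply an import signal, cause clumping, or come off and diffuse in alone. GFP has no nuclear localization signal, and the monomeric form has little tendency to cluster. It also takes Gag from about 55 kDa to roughly 82 kDa, which makes passive entry through nuclear pores harder. Free GFP does enter readily, but your blot addresses that, as cleavage would show up as a band near 27 kDa with anti-GFP. With a full-length product, there is no good reason to discount the nuclear signal.

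For the final figure, calculate the fraction in each cell, average the 30 cells within each induction, and report the mean and standard deviation of the three induction means. That may differ slightly from the ratio of the pooled averages if bright and dim cells distribute Gag differently.

On the numbers you give, put down about 5% of total cellular Gag-GFP as nuclear after 24 hours of induction.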